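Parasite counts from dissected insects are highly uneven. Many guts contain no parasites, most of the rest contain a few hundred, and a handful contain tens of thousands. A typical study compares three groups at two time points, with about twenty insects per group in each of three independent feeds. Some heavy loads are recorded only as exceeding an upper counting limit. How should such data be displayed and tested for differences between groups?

Show every insect, and analyse prevalence and intensity separately, allowing for differences between feeds.

1. Plot counts as dots on a log axis, with a separate row for zeros and one panel per time point. Colour by feed, put over-limit counts at the limit with a distinct symbol, and show infected/total and the median among infected insects.

2. Test prevalence by logistic regression with group, time, their interaction and feed. Treat feed as a fixed block, since three feeds estimate a random effect poorly.

3. Analyse log counts from infected insects by censored normal regression with the same terms (survreg in R). This uses over-limit values correctly, whereas dropping them or substituting the limit biases loads downwards.

4. Report odds ratios and fold changes with 95% confidence intervals, applying Holm's correction to planned comparisons.

If many counts exceed the limit or are rough estimates, use ordinal regression on predefined classes, such as zero, light, moderate and heavy. For a simple overall comparison, use a rank test stratified by feed (van Elteren), with over-limit values tied at the top.

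Check that each effect points the same way in all three feeds. If it varies substantially, the pooled P value overstates the evidence, and extra feeds will help more than extra insects.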